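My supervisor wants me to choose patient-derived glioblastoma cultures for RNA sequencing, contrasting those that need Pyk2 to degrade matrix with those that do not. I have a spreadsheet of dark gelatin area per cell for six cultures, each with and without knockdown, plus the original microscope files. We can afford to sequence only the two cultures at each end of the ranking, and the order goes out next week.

I cannot rank from this spreadsheet yet. A culture could look Pyk2-independent because its knockdown cells tore the gelatin while digesting less, and we would sequence the wrong contrast. I will review every condition's originals blind, looking for abrupt gaps against bright, gathered coating. After recording those regions separately and removing them from background and degradation measurements, I will rethreshold and divide by the nuclei left. Then I will compare rankings before and after exclusion, leaving inseparable cases unranked. My visual calls are unproven, so any deciding gaps should be checked for persistence under metalloprotease inhibition.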